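Dear student,

A mouse lung dosed with carbon nanoparticles can be recruiting inflammatory cells while its fluorescent reporter of inflammation stains blank. Controls given bacterial endotoxin stain brilliantly. The method is probably too insensitive for the milder response, and the control vouches only for strong ones.

Malaria researchers can be misled by a good control too. A drug and detergent treatment can release their usual cytosolic marker completely while, for unknown reasons, another cytosolic protein needs far more drug. In each case, the readiest responder certifies a test that others fail. That brings me to your plan.

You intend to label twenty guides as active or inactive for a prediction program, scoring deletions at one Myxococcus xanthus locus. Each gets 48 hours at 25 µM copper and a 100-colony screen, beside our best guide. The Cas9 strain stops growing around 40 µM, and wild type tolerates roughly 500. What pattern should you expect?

You too have one test strength, endorsed by a star performer, and that tends to flatten lesser responses to zero. Our best guide is your endotoxin, or your obliging marker. I would expect some clear successes and a string of blanks, some concealing usable guides that probably lacked enough Cas9. Your program would learn false labels.

Unlike the lung workers, you can keep your readout and raise the input, provided you do so briefly. These cells survive about five times the growth-arresting dose for a generation. Retest every blank by growing without copper, washing, inducing at 200 µM for four hours, and plating without inducer. Screen about 300 colonies and confirm deletions by PCR. Some guides may still give nothing, and those you should record as below about 1% under that pulse.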